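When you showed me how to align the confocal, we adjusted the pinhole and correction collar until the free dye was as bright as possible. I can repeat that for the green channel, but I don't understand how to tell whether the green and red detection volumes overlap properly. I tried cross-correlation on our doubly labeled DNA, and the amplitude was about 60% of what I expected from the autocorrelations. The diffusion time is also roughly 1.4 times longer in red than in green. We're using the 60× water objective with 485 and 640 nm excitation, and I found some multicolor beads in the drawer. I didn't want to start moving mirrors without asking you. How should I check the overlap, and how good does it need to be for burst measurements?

Leave the mirrors for now, because both numbers could come from a well-aligned instrument. Diffusion time scales with the square of the focal width, so your wavelengths alone could give a ratio up to about 1.7, and 1.4 is normal. Unequal volumes also reduce cross-correlation relative to the green autocorrelation, in your case to roughly 75 to 80% even when perfectly centered. Incomplete labeling or dark acceptors can easily explain the remainder, so they are my first suspects, ahead of a real offset.

The beads will separate these possibilities. Use ones around 100 nm, stuck sparsely to your usual type of coverslip and covered with water. At low power, scan the same bead in both colors in xy and xz, fit the centers, and repeat for five to ten beads near the middle of the field. As a working target, offsets below about 50 nm laterally and 150 to 200 nm axially are fine. The red spot should be somewhat larger.

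If you can't scan, use the DNA at about 100 pM with alternating excitation. Doubly labeled molecules should form one compact stoichiometry peak, with incomplete labeling appearing separately near zero and one. A broad or skewed central peak suggests poor overlap, although bleaching does this too, so repeat at half the power.

If you find an offset, record the current settings and first maximize the red detector's signal using red dye, leaving the shared pinhole alone. A remaining lateral offset points to red beam steering, while an axial one points to collimation or the collar. Adjust only the red path, one control at a time, and recheck the bead.

Burst measurements are fairly forgiving, since donor and FRET photons both come from the 485 nm focus. The red laser mainly affects stoichiometry and the corrections derived from it. If two DNA standards give their expected corrected efficiencies, with stoichiometries near 0.5, go ahead and measure.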